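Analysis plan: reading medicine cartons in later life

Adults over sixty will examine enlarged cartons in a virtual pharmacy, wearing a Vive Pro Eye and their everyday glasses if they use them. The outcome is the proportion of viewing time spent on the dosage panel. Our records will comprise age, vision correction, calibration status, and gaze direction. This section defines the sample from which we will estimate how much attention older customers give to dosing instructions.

An estimate that simply dropped calibration failures would needlessly underrepresent glasses wearers. Their frames can turn the headset's rubber flaps up over the infrared illuminators, sometimes leaving the picture intact. Staff will therefore prewarm the headset until all lenses stay unfogged, and fold the flaps down whenever it is fitted. Anyone who fails will be checked for both problems, refitted, and retested before exclusion is considered. This usually works, though the evidence is informal, so remaining failures will be reported. Because glasses still reduce accuracy and precision, pilot data including wearers will determine the dosage region's margins.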